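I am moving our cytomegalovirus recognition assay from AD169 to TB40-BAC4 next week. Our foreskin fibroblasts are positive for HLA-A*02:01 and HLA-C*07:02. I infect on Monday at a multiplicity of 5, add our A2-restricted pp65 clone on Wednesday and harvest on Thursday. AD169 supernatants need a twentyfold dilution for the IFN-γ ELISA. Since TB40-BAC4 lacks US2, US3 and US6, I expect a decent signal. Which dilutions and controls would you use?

Your clone first meets its targets 48 hours after infection, and TB40-BAC4 still has US11. That combination can leave A2-restricted pp65 recognition at background, with or without added IFN-γ. Your strong AD169 signal probably comes from its unusually large pp65 delivery and is a poor guide.

Run the TB40-BAC4 supernatants neat, and dilute only the positive controls. Plate uninfected, peptide-loaded and AD169-infected cells from the same line, and report (infected − uninfected) / (peptide-loaded − uninfected).

In parallel wells, use an HLA-C*07:02-restricted IE-1 clone, because US11 largely spares that allotype. To strengthen it, pretreat targets with 300 U/mL IFN-γ for 72 hours before infection and wash before adding T cells. A flat pp65 response with working peptide and HLA-C controls points to poor presentation of that epitope, although it does not prove US11 responsible.

This loss rests on limited evidence, and results vary between labs. Receptor-engineered T cells added at infection and left in can recognize clinical-like strains. If you need a pp65 signal, pilot earlier addition, other doses and other effectors, changing one at a time.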